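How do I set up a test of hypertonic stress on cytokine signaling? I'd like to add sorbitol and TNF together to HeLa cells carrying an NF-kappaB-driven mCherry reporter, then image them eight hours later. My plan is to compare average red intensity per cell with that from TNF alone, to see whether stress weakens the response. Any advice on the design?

Count dead cells under the combined treatment before trusting that average, or you may mistake death for weaker signaling. The warning comes from budding yeast, where 1 M sorbitol plus 10 µM alpha factor kills about a third of cells in two hours. Using 0.75 M KCl with that pheromone dose, a change in both chemistry and osmotic strength, gives about fivefold less death. Neither those rates nor that recipe can be assumed for HeLa, so check your own conditions.

Run untreated, sorbitol-only, TNF-only and combined wells. Measure viability before treatment, at two hours and at eight, using a dead-cell dye spectrally separate from mCherry. Include floating cells in the count. If the combination kills many, try lower doses or another osmolyte at matched osmolarity, and count again.

Death can also create spurious signal in red fluorescent protein assays. Image unstained, reporter-free HeLa given the same treatment, and regard any new red as an artifact.

Then exclude dye-positive cells, keep the dim living ones, and report survivors' intensity alongside the dead fraction.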